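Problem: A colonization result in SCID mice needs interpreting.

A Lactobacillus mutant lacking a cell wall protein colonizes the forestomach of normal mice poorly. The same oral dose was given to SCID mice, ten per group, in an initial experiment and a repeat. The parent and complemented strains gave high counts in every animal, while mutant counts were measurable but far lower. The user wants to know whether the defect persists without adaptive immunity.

The strains already separate in SCID mice at the usual dose. Dose becomes a concern when a mutant matches its parent in an immunodeficient host, because a generous inoculum may allow a poor colonizer to catch up. Lower doses are then needed to interpret the match. Here the defect is plainly visible, so no titration is needed to show that it persists.

Proceed with the ordinary analysis. Subtract the mean log10 mutant count from the mean log10 parent count, and give a confidence interval that accounts for the two experimental runs. Show the complemented strain alongside them, since its recovery ties the defect to the deleted gene. State the dose and sampling time.

Report that the gene contributes to colonization independently of adaptive immunity. Attachment and resistance to innate defenses are both candidates, and these counts do not distinguish between them. An additional role against adaptive responses also remains possible. Assessing that would call for a strain-by-host interaction test at the shared dose, but the question asked is already answered.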